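Living cells respond to being prepared, and the response can be mistaken for their usual state.

Replating certain bone precursor cells, for example, switches on a stress signal for hours, possibly through membrane tension as they spread. An experiment begun that day has a raised baseline that may conceal the treatment's effect.

Likewise, yeast mutants unable to make the sugar trehalose die during routine dilution in saline, probably from osmotic shock. Colony counts then understate their survival, and dividing by an untreated control corrects this only if both samples suffer equally.

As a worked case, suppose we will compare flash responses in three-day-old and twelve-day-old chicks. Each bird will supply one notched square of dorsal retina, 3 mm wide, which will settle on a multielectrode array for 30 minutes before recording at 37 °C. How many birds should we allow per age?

Cutting, like replating or dilution, acts on live cells ahead of the readout. In chick retina, corners tend to start spreading depression, a travelling depolarisation that weakens responses across the piece. If one age were more susceptible, this would mimic development, and more birds would only make the error more precise.

The bone cells recover overnight, but retina lasts only hours, so prevention must come first. Cut rounded pieces 2–3 mm across from areas that have never folded, going smaller if necessary, and replace the notch with a sketch. Then estimate bird numbers from the variation in a pilot prepared that way.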